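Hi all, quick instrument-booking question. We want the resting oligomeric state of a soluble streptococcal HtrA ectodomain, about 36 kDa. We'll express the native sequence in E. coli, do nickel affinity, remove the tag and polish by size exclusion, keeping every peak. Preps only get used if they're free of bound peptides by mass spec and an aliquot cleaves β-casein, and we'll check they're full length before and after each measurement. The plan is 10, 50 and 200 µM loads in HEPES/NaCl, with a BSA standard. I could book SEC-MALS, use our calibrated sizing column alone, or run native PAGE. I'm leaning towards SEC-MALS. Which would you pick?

With a 36 kDa subunit, you need to distinguish a monomer from a trimer at about 108 kDa, a hexamer at about 216 kDa and perhaps larger assemblies. Those masses are well spaced, but HtrA proteins have mobile PDZ domains, so an extended monomer can elute like something considerably heavier. A calibrated column alone would confuse shape with mass. Native PAGE adds a dependence on charge and takes the protein out of your chosen buffer. Light scattering gives you mass across each peak regardless of where it elutes.

The bigger question is whether an active protease will really be at rest. It could digest itself, and the resulting fragments, or peptides carried over from E. coli, could bind and promote larger assemblies. Your criteria already deal with that: mass spectrometry excludes peptide-loaded preps, and confirming full-length protein before and after each measurement would catch appreciable self-cleavage, including at the highest load. Casein cleavage argues against a dead, misfolded prep, and using an aliquot keeps substrate out of the measured sample. I see no need to make a catalytic mutant. Keeping every peak also means you won't have selected the answer during purification.

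That leaves concentration dependence. The column dilutes the sample, so a weak oligomer may dissociate during the run, but your twentyfold loading range is a sensible way to reveal that, and the concentration detector tells you what was actually present at elution. Rapid exchange would tend to appear as an intermediate mass that rises with load, which is itself informative. Your lowest load is about 0.36 mg/mL, so a monomer would give a modest but normally workable scattering signal, while the highest, at 7.2 mg/mL, should give plenty. HEPES/NaCl suits the detectors, and BSA covers their normalisation and alignment.

The two cheaper methods would probably leave you with an apparent size that you then needed light scattering to interpret, so they are unlikely to save any time. Book SEC-MALS and run the series as you have planned it.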